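Dear colleague,

A treatment pushed hard enough harms the cells an assay relies on, and the harm gets reported as a finding. Biochemists meet this when washing heme off yeast. Concentrated pyridine promises thorough recovery, but inflates the reduced-heme signal, probably because damaged cells spill reducing substances. A merely preparatory step changes the answer, which brings me to your proposal.

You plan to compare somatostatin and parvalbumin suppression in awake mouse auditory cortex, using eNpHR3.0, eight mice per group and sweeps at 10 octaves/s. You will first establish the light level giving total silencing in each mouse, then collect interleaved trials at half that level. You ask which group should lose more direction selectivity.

Your preparation is harsher than your experiment. Total silencing is your concentrated pyridine, and the circuit stands where the yeast did. Without enough inhibition, cortex can lose its sound responses and fall into irreversible bursting, which halving the light won't undo. I'd expect a partial loss of selectivity in healthy somatostatin mice, and little in parvalbumin mice. After such disruption you might find none in either, and wrongly call them equivalent.

The evidence is thin and other labs' experience is mixed, so test this as you go. Take a baseline before any light, and omit the search for total silencing. Bring brief pulses up from dim until spontaneous firing first clearly rises, matching the groups on that increase, within 25–100%, rather than on brightness. After calibration and again at the end, make sure that light-off rates, burstiness and sound responses still resemble the baseline.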